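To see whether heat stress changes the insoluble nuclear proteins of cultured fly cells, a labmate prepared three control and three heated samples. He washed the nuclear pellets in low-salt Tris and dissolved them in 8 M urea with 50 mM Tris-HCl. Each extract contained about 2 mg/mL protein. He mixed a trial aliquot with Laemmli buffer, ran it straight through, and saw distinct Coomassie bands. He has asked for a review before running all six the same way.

His direct run is appropriate. Extracts of insoluble proteins need special handling when they contain molar guanidinium chloride, which precipitates dodecyl sulfate and adds enough salt to disturb stacking. In that case, one can match the samples at about 3 M, run at 80 V until precipitate forms and the dye enters the stacking gel, and then switch off to flush the wells and replace the buffer.

These pellets, however, were dissolved in urea. Urea is uncharged and compatible with SDS, and the Tris contributes little salt. There will be no guanidinium deposit to remove, so he should proceed in the usual way.

1. Spin the extracts briefly at room temperature to remove undissolved debris, and confirm the protein concentrations with a urea-compatible assay.
2. Take the same amount from each, such as 20 µg, and even out the volumes with extraction buffer.
3. Add one volume of reducing 5× Laemmli buffer for every four volumes of sample.
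4. Leave the mixtures at room temperature for about 20 minutes. As is customary with urea, avoid boiling, because heat speeds the formation of cyanate, which carbamylates proteins.
5. Load the six samples beside a size ladder, alternating control and heated samples so that gel position is not confused with treatment.
6. Use the normal voltage and let the run continue until the dye nears the bottom.
7. Stain with Coomassie, destain, and image all lanes together without saturating the strongest bands.

He should then check that the lanes are equally wide and the bands are sharp throughout. If a sample is stringy and streaks, residual DNA is a likely cause, and brief sonication with care to avoid warming should help. Differences that recur in all three pairs are worth following up. Nothing in his preparation calls for cleanup or an interrupted run.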